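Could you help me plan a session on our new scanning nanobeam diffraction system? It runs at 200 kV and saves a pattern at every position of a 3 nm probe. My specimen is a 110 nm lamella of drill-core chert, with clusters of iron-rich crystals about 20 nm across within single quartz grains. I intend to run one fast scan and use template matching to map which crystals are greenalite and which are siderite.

Add a broad-beam exposure before the final scan. However narrow your probe, it crosses about 90 nm of quartz at each crystal. Double diffraction then creates extra spots that survive a quartz mask and can mislead the matching. Fortunately, quartz amorphizes sooner than your two minerals at 200–300 kV.

1. Calibrate on fresh quartz, and collect any textures or iron valence data now, since the change is permanent.
2. Rehearse on an unimportant cluster, because dose thresholds have not been measured. If its crystals fade along with the quartz, use low-dose scans where grains span a thinner edge.
3. Acquire a quick baseline scan.
4. Flood the entire map area at imaging intensity, tightening the beam gradually if necessary without fully focusing it.
5. Stop when the quartz gives just a diffuse ring near 4 Å and the crystals still give spots.
6. Rescan at the same tilt, with convergence low enough to separate disks 0.43 nm⁻¹ apart. Reject crystals that have gained reflections.

Match templates to this second scan. Accept greenalite only where edge-on plates show both the 7.2 Å layers and the roughly 23 Å superlattice.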